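A probe reports only the sites it can reach. In the hippocampus, routine fixation leaves many neurons unstained for nitric oxide synthase, probably by masking the antibody's target. Fix lightly, and the enzyme shows up in cell types that seemed to lack it.

Likewise, the mouse membrane protein TMC1 reaches the cell surface, yet takes up little of a label for external lysines. Those lysines are probably pressed against the membrane or tied up in salt bridges. In both cases, hidden protein passes for missing protein.

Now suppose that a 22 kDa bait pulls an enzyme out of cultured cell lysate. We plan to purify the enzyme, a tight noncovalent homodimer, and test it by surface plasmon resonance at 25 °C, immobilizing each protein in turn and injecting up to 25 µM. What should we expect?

Notice that the target is assembled in both tests, and assembly buries surface. The neighbouring subunit may do what we suspect of the fixative and the membrane. If the bait binds the outside, expect a response. If it caught stray monomers by their interface, expect two flat traces from a real partner. That is the apparent explanation for one known pair.

So before rejecting the enzyme, offer its monomer. Amine-couple it sparsely, so that most dimers hang by one subunit. Try 10 mM glycine for 30–60 seconds, at the mildest effective pH between 3 and 2. Restore running buffer, confirm that half the immobilized signal remains, and inject the bait again, looking for concentration-dependent binding that unrelated proteins don't show.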